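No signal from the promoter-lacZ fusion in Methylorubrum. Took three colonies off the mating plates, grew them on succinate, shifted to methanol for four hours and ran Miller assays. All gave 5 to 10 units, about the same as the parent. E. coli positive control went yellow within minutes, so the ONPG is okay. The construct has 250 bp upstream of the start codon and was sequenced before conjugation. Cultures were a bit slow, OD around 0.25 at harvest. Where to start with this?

Start by checking that the three clones really carry the plasmid. Readings identical to the parent suggest no reporter at all, and colonies taken straight from mating plates can be spontaneously resistant or mixed with donor. Restreak six to eight on selective methanol minimal agar, then run colony PCR across the promoter-lacZ junction on single pink colonies, with plasmid and parent as controls. Purify first, because leftover E. coli gives false positives. If they are negative, repeat the mating with a recipient-only control and confirm that your vector replicates in Methylorubrum.

If the plasmid is there, the shift is the next suspect. Cells moved from succinate to methanol lag for hours, and doubling then takes three to four hours or more, so you may have harvested before they adapted. Grow them on about 125 mM methanol with antibiotic at 30°C from the preculture onward, and harvest at OD 0.5 to 0.8 alongside succinate cultures. If the promoter is lanthanide responsive, check the medium too, since lanthanides repress mxaF and induce xox1.

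Your E. coli control clears the ONPG but does not test permeabilisation or sensitivity in Methylorubrum. Concentrate the cells fivefold, vortex well with SDS and chloroform, let the reaction run for an hour or more, and spin before reading. The most useful control is a known promoter in the same vector and host, such as the mxaF promoter in lanthanide-free medium. If that is also blank, try a sonicated extract and check the vector's reporter.

If the control works and yours stays flat, revisit the design. Check that lacZ has a ribosome binding site, or is in frame for a translational fusion, and that your gene is not inside an operon with its promoter further upstream. Then try 500 to 1,000 bp of upstream DNA. Before recloning, RT-qPCR of the native gene will tell you whether it is expressed under these conditions at all.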